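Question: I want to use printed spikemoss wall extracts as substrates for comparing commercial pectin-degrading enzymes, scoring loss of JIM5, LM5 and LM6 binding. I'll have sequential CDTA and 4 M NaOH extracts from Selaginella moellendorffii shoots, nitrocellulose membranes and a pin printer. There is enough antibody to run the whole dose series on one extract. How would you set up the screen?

Best answer: Everything here rests on picking one fraction as the source of your target. It's tempting to pick by a solvent's reputation, but the step at which a polymer leaves the wall depends on the plant. An assay that measures disappearance is especially vulnerable, because a fraction with little target leaves almost no signal to lose.

Habit would suggest CDTA for pectin. With spikemoss, that would put your untreated spots near background, and active enzymes would be hard to tell from inactive ones. Its homogalacturonan, galactan and arabinan epitopes are released effectively only by NaOH. Different associations with other wall components may be responsible, though the mechanism is unknown.

Print the NaOH extract and spend all three antibodies on it. That includes JIM5, which still recognises homogalacturonan in this extract despite its preference for partly methyl-esterified chains. Add LM19, which binds the unesterified polymer, as JIM5 results after alkali differ between labs. Start with a small dilution series to find a strong but unsaturated loading. Then treat replicate arrays with increasing enzyme doses, each alongside its own buffer control, and look for a dose-dependent decline. Since extraction removes the esters, describe your rankings as activity on alkali-extracted pectin.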